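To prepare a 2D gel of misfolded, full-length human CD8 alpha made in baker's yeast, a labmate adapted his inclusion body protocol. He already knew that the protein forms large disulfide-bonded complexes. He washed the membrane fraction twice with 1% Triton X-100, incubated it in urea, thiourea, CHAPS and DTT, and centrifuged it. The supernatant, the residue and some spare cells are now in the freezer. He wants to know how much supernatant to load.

Before choosing a load, he should find out whether the supernatant contains his protein. CD8 alpha spans the membrane, which makes inclusion body washes risky. Triton can drive anchored aggregates into bigger ones that withstand urea, thiourea, CHAPS and DTT, so the bulk of the target may be in the residue.

He should boil that residue in 4% SDS with DTT and immunoblot it beside an equal proportion of supernatant. Recovery is the supernatant signal divided by the sum of both signals. A low value would not show that CD8 alpha is inherently insoluble, since the wash may have caused it.

If recovery is poor, he should make fresh membranes from the spare cells with no detergent in the lysis buffer or rinses. These go directly into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature before clarification. Support for this advice is only qualitative, so he should measure recovery again. The old residue remains usable for reducing SDS-PAGE.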